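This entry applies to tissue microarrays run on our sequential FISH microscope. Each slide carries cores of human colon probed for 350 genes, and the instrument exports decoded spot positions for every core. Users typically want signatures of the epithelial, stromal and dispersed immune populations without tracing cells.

1. Bin spots at several widths spanning 10 to 90 µm and run independent component analysis on each, because no width is established for these cores.
2. Count the genes loading at least three standard deviations from each component's mean. This exposes the one-gene components that cell-sized bins can create.
3. Select a width safely above where those become common, provisionally 40 µm. Markers need enough counts to vary together, and mixed bins can be unmixed.
4. Confirm that dispersed immune types retain several coherent markers, since one gene cannot establish a signature.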